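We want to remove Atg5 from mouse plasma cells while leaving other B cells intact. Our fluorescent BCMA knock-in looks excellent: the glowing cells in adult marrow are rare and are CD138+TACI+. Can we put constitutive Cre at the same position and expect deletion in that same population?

People usually treat the fluorescent knock-in as a preview of Cre, but it shows only recent expression, while excision is permanent and heritable. Although BCMA (Tnfrsf17) is confined to antibody-secreting cells in adults, embryos transcribe it briefly at four to eight cells, and constitutive BCMA-Cre labels the entire animal. Assume Atg5 could be lost everywhere. That expectation rests on one line and one sensitive reporter, so check deletion in non-lymphoid tissue. Before choosing any driver, read its expression at each stage from oocyte through early post-implantation. Here, consider adult-induced CreERT2.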